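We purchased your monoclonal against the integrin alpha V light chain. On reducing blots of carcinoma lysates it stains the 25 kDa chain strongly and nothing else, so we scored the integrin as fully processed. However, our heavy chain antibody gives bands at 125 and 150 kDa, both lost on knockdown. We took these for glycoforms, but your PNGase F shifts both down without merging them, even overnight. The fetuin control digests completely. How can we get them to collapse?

They probably won't collapse, because the 150 kDa band is most likely uncleaved alpha V precursor. Furin-type cleavage produces disulfide-linked chains of about 125 and 25 kDa, which separate on reduction, while the precursor stays at 150 kDa. Both bands shift and fetuin digests completely, so further PNGase F treatment is unlikely to help.

The precursor contains the light chain sequence, but our monoclonal may not recognize it there, for example if binding requires the new N terminus created by cleavage. That is an inference from your results and needs confirming, but a lone 25 kDa band does not establish complete processing.

The quickest check is to run the lysate with and without reducing agent and probe for the heavy chain. Without reduction, the mature chains stay together, so the doublet should converge at roughly 140 to 160 kDa. Leave empty lanes between conditions because reducing agent diffuses. Then probe a reducing blot with an antibody to the alpha V cytoplasmic tail, which should detect the 150 and 25 kDa bands but not the 125 kDa band. Use a gradient gel and reprobe the same membrane for heavy chain to exclude poor transfer.

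For further confirmation, treat cells with a cell-permeable furin inhibitor for 24 to 48 hours. The 150 kDa band should increase at the expense of the other two. Lysate from furin-deficient LoVo cells is a useful precursor control. If these tests argue against a precursor, try sialidase plus O-glycosidase, since PNGase F leaves O-linked glycans intact.

If the precursor is confirmed, you can rescore your existing unsaturated heavy chain blots, estimating the processed fraction as the 125 kDa signal divided by the sum of both bands. Whole lysates include newly made protein still in the ER, so use surface biotinylation if your conclusion concerns the integrin at the cell surface. Please also send us the blots and lot number so we can investigate the antibody's specificity.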